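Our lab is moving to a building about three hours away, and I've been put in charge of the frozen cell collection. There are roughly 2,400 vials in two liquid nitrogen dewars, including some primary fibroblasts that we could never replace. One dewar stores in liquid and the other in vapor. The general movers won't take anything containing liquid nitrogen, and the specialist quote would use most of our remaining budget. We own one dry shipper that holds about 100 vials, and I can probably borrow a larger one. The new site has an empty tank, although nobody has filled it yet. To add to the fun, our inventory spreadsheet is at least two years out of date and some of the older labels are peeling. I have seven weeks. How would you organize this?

I'd move it yourselves in dry shippers over several trips, splitting every irreplaceable line between loads. Borrow the larger shipper now, because 500 extra places would cut 24 trips to four. If you can't, rent one or get a specialist quote for just the bulk stock.

This week, arrange nitrogen deliveries and oxygen monitoring at the new site, then fill the tank and watch its temperature, boil-off and alarms for two weeks. Charge both shippers and test their hold times with a logger. Have your safety office approve transport, with no free liquid and shippers secured upright, ventilated and separate from passengers.

Use weeks two to four for the inventory, working in pairs, one box at a time in nitrogen vapor. Photograph labels, record positions, put peeling vials in labeled cryogenic sleeves, and have owners approve discards. Expand and refreeze any fibroblasts down to their last few vials, if passage number allows. Move liquid-stored vials into vapor at least a day before handling, wearing a face shield, since trapped nitrogen can burst them.

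In week five, send replaceable cells and thaw a few to check recovery. Move the rest in week six, leaving week seven spare and keeping the old dewars filled until you finish. Check beforehand that whole boxes fit the borrowed shipper and new racks, because handling loose vials invites warming and mix-ups.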